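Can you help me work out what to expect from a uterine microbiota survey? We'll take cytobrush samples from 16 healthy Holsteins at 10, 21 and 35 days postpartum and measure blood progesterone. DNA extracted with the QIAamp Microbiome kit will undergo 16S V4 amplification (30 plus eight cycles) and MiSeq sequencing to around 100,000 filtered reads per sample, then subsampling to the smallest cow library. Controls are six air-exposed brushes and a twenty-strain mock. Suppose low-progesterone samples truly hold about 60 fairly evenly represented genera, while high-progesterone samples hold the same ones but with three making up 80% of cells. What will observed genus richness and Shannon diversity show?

We can work out the ideal result first. Sixty even genera give a Shannon index of ln 60, about 4.1. With three genera sharing 80%, the other 57 each hold about 0.35%, and Shannon falls to about 2.2.

Could that dominance hide the minor genera? At 100,000 reads, each gets roughly 350. Even if the smallest cow library has only 10,000, we expect 35 each, and a fivefold amplification disadvantage would still leave most detectable. Because the blanks don't set our subsampling depth, we are far from the thousand or so reads where losses would begin.

Next, standard 16S workflows grew up on bacteria-rich material such as faeces, and assume that real template is plentiful. A uterine brush is mostly host material. With roughly 1,000 bacterial genomes entering PCR, each minor genus averages 3.5 and about 97% are represented, so serious dropout needs inputs of a few hundred or fewer. Sparse samples also pick up reagent genera. Postpartum cows commonly carry uterine bacteria, however, and our air brushes will help identify samples near background, most plausibly at day 35.

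Finally, the kit tackles host DNA by selective lysis, relying on bacteria staying intact. Wall-less or freeze-damaged cells can be lost, which the mock only partly checks. But both groups contain the same genera, so losses should be broadly shared. Erasing the contrast would require the three dominant genera to be selectively depleted by tens of times, and nothing here suggests that.

We should therefore see similar observed richness in both groups, near 60 genera after accounting for background, and clearly lower Shannon diversity under high progesterone, roughly 2.2 against 4 in natural-log units. Extraction and amplification biases will shift the exact values, but the survey should correctly show a change in evenness with essentially unchanged membership.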